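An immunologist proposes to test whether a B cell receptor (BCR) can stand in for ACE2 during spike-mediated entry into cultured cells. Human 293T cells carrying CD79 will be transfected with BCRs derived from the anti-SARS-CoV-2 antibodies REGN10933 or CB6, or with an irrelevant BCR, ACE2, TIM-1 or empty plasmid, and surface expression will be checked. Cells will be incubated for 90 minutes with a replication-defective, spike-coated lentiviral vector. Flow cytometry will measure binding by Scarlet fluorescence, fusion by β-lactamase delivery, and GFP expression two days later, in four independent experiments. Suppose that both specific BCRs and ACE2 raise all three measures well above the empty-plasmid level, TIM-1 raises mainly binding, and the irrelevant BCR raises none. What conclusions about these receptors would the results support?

The detail to notice is that 293T cells can express a little endogenous ACE2, so a BCR might merely concentrate particles for entry through that route. TIM-1 tests this possibility. It captures particles through envelope phosphatidylserine on the same cellular background, yet gives little fusion or GFP, so extra attachment alone is a poor explanation. REGN10933 and CB6 also bind the ACE2-binding surface of spike, so the spikes they engage would be hindered from using ACE2.

The results therefore support the conclusion that both spike-specific BCRs can stand in for ACE2 as entry receptors in this system. Scarlet shows attachment, β-lactamase delivery shows fusion and access to the cytoplasm, and GFP shows that entry proceeds to gene expression. The irrelevant BCR, with surface expression confirmed, shows that the effect requires spike recognition. ACE2 behaves as the expected entry receptor, while TIM-1 acts mainly as an attachment factor.

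These conclusions apply to spike-mediated vector entry into engineered cells, and leave open whether SARS-CoV-2 infects natural B cells.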